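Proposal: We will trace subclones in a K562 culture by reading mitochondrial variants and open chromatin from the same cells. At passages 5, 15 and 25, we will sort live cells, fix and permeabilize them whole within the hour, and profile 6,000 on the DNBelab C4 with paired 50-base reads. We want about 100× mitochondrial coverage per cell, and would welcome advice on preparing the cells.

Review: DNA shed by dying cells is the usual concern, but sorting live cells just beforehand largely deals with that.

I would think harder about fixation, because it changes the material that enzymes must later work on. A treatment that bonds protein to DNA can hinder copying, and whether that matters depends on the downstream chemistry. A recipe that succeeds on one instrument may therefore disappoint on another.

Here the tempting recipe is formaldehyde, from the 10x mitochondrial ATAC protocol. On C4 it leaves only about 10–20% of fragments mitochondrial, possibly because crosslinks obstruct the polymerase after encapsulation. Thinly covered cells would seem to lack their variants, and distinct subclones could be merged.

Please specify cold methanol, which fixes without crosslinking. In cell lines on C4, expect roughly 60–70% mitochondrial fragments and better transcription start site enrichment, though the evidence is limited. Resuspend washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Spin at 300 × g for 5 minutes at 4°C and wash in cold PBS. Permeabilize for 10 minutes on ice in buffer containing 0.1% NP-40, without Tween-20 or digitonin, and wash three times before tagmentation. Pilot this before passage 5, and use the measured mitochondrial fraction to set your sequencing depth.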